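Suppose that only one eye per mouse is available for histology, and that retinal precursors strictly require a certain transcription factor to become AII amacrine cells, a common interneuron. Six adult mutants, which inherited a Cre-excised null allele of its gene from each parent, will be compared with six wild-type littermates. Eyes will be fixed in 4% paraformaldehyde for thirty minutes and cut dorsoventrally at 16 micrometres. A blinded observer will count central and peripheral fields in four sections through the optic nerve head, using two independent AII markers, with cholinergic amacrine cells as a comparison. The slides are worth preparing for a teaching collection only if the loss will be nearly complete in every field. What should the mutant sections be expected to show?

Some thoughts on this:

Each mutant inherited an already excised allele from both parents, so every cell has lacked a functional gene since fertilization. The patchy escape seen when Cre must act within the retina cannot arise, because no further recombination is needed. Central and peripheral precursors are equally null, and given a strict requirement for the factor, neither can produce AII cells. The adult mouse retina does not generate replacement neurons.

Marker staining could still blur the picture, since several AII markers also label other retinal neurons, and precursors denied one fate may adopt another. Some stained cells may therefore persist. They are unlikely, however, to combine two independent markers with the characteristic AII position at the inner edge of the inner nuclear layer, so they should not be mistaken for survivors. False absence from poor staining is also improbable. Thirty minutes in paraformaldehyde is a routine light fixation for retina, the littermates show that the AII markers work, and the cholinergic cells show that the mutant tissue is preserved and stainable.

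The mutant retina might be somewhat thinner or differently packed, which could shift counts per field modestly, but could not make a common cell type disappear or restore a missing one. Nor is one eye a limitation, because both eyes share the genotype. AII cells are numerous across the retina, so a normal field in a 16 micrometre section should contain several. Empty fields throughout four sections in each of six animals could not plausibly arise from sampling.

The mutant sections should show a complete or nearly complete absence of AII amacrine cells in every field, central and peripheral, dorsal and ventral, against a regular row of them in the wild types. Cholinergic amacrine cells should still be present on both sides of the inner plexiform layer. Given the stated requirement, this outcome is highly likely, and the slides are worth preparing as planned.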